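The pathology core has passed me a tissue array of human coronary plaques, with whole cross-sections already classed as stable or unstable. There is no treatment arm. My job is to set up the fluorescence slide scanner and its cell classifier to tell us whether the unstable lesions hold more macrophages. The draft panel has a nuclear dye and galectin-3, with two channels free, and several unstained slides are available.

The usual pipeline would call every galectin-3-positive cell a macrophage and compare counts, but that assumes the marker catches the same share in both classes. Many plaque macrophages lack it, and more do so in unstable lesions. The scanner would undercount most where I expect the excess, however reproducibly it ran.

I will give one free channel to CD68 and define the macrophage total by that signal. The classifier will then score galectin-3 within those cells, over whole plaques, on three to five sections per case. I want two separate outputs: CD68-positive cells per plaque area, and double-positive cells divided by all CD68-positive cells. The first answers the question about abundance, while the second describes phenotype.

The last channel goes to smooth muscle actin, since smooth muscle cells can turn on CD68. An actin-negative cell could still have that origin, so I will make no lineage claims. I also won't import a correction factor. The available estimates are thin, and my antibody and threshold could shift the fraction.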